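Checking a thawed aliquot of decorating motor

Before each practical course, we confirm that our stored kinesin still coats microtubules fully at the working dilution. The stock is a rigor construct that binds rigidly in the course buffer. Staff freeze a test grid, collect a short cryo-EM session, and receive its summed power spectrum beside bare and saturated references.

Reading intensity as directly proportional to coverage would exaggerate any shortfall, because the 80 Å layer line scales roughly with occupancy squared.

1. Confirm the construct and buffer. Wobbling motors weaken the line while staying bound and require real-space density measurements, but this stock binds rigidly, so the line suffices.
2. Match segment counts and defocus, since both affect intensity.
3. Estimate coverage from background-subtracted intensities as √[(I − I_bare)/(I_saturated − I_bare)].
4. Accept aliquots within the usual saturated range. Otherwise, add more motor, because sites are empty.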